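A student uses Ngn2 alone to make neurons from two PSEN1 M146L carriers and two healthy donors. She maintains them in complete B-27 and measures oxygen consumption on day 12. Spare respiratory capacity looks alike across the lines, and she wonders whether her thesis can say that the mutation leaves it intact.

Why is that conclusion premature? The supplement's antioxidants probably cushion mutant neurons against stress, which can conceal lost capacity.

What should she change? Her main comparison should use B-27 minus antioxidants from day 5 for patients and controls alike. Findings vary between laboratories, so she should check the effect against sister wells given complete supplement.

When should she measure? She needs both days 12 and 20. A deficit can emerge by day 12 with added miR-9/9* and miR-124, but her Ngn2-only cultures may need until day 20.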